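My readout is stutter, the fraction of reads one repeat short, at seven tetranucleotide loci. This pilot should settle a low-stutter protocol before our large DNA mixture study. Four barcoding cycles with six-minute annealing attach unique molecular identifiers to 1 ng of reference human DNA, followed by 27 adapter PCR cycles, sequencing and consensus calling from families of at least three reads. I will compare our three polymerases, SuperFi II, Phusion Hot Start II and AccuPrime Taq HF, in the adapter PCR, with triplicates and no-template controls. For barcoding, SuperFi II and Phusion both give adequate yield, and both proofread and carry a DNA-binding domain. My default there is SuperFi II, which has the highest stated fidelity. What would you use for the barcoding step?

The choice depends on where the stutter that survives consensus calling arises. A slip during adapter PCR usually affects only some reads in a family, so it tends to be outvoted. Early slips and three-read families will let some through, but those 27 cycles are the part your identifiers can correct. A slip made while creating a barcoded strand is inherited by its whole family and becomes a confident, wrong consensus. The four barcoding cycles could therefore contribute much of your final stutter, and your pilot holds that enzyme fixed.

That would be reasonable if stated fidelity identified the best one. However, fidelity ratings mainly reflect base substitutions in ordinary sequence, where nucleotide selection and proofreading determine accuracy. Stutter arises when the strands realign by a whole repeat. The four-base loop can sit behind a perfectly paired 3′ end, leaving proofreading little to detect, so the ranking need not carry over.

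A DNA-binding domain might reduce slippage by keeping the enzyme engaged, but both candidates have one, and that does not make them equivalent in their respective buffers during six-minute annealing steps. Adequate yield shows that both are usable without telling you which slips less. Nothing you have listed picks a winner.

Could the pilot distinguish them? One nanogram supplies about 300 copies per locus, or roughly 6,000 across seven loci and triplicates before losses. That should reveal a substantial overall difference, although individual loci will be noisy.

I would therefore make the barcoding enzyme part of the experiment. Cross SuperFi II and Phusion at barcoding with your three adapter polymerases, giving eighteen libraries in all, plus your no-template controls. Then use whichever barcoding enzyme gives lower consensus stutter across matched loci.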